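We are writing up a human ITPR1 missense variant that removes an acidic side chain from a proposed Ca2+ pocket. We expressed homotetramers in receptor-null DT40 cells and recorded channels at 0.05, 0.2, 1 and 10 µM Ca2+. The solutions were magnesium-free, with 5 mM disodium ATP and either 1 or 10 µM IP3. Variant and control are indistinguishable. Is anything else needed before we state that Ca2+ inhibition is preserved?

That statement needs a comparison at lower ATP. Your solutions far exceed both cytosolic free ATP and the roughly 150 µM needed for a half-maximal effect. A faulty inhibitory site can be invisible at such levels, and agreement across IP3 doses offers no protection against this.

First, remake the solutions with 100 µM Na-ATP, 1 µM IP3 and no magnesium. Choose a chelator suited to each Ca2+ range and verify the free concentrations, since you are removing much of the buffering.

Next, add 30, 100 and 300 µM Ca2+ to your series. At reduced ATP, 10 µM may still lie on the peak, so stopping there could miss inhibition altogether. Find where control activity drops and collect most recordings there.

Finally, fit the two limbs independently. Normal activation with excess activity during the decline points to a selective inhibition defect, which you should confirm at 10 µM IP3. Present 5 mM ATP over the same range as your second condition. Only one site is known to behave this way, so your variant may still prove normal.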